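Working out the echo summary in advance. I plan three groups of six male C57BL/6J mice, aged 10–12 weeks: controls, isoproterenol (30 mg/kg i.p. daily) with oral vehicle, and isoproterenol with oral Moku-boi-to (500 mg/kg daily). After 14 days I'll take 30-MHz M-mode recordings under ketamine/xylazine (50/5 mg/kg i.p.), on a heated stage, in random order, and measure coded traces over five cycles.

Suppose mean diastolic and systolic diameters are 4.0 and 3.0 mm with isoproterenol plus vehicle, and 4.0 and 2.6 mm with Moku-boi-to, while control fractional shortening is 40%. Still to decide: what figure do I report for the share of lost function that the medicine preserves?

Your diameters give fractional shortening of 25% with isoproterenol plus vehicle and 35% with Moku-boi-to, so the question is whether anything in the handling could produce that ten-point gap.

Ketamine/xylazine slows the heart and can depress contraction as well as sedating the mouse, and a herbal extract could conceivably alter its clearance. To explain the gap, however, the vehicle group would have to be consistently much more depressed. Your dose is low, the heated stage limits cooling, and random order spreads out timing effects. Control shortening of 40% argues against substantial depression, and the identical diastolic diameters give no hint of the extra filling that marked bradycardia would cause. Heart rates from the same traces will show any large imbalance, but I would not expect one.

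Isoproterenol is also an acute inotrope, so a recent injection could temporarily raise shortening. It is cleared quickly and both injured groups receive it, so this should contribute little when you scan at the usual interval of about a day after the last dose. The oral vehicle already matches those groups for dosing stress.

Isoproterenol therefore costs 40 − 25 = 15 percentage points, of which Moku-boi-to preserves 35 − 25 = 10. Report that it preserves about 67%, or two-thirds, of the fractional shortening otherwise lost, and give the three group values alongside. For the final figure, calculate shortening for each mouse before averaging.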